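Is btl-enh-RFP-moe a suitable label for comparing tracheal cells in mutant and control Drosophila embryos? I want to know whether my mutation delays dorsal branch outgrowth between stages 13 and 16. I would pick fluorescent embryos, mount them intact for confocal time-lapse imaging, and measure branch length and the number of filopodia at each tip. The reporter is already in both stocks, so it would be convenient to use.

**Best answer:** Yes, it is a standard label for this job.

The reporter causes trouble when embryos are dissociated, their cells are sorted by fluorescence and the pooled RNA is read as tracheal. That preparation has only about a twofold gain in trachealess and contains transcripts from well beyond trachea and midline.

Your embryos stay intact under the microscope. You can recognize a dorsal branch by its shape, its position and its connection to the dorsal trunk, so every measurement comes from a structure you have identified. Any fluorescence in the midline, amnioserosa, lateral ectoderm or endoderm can be told apart anatomically. You have no need for a purity assay or a new line.

Match the embryos for stage and temperature, follow the same segments in both genotypes, and keep the acquisition settings constant. Take stacks deep enough to include each tip, score them blind to genotype, and treat the embryo as the replicate. Go ahead with the stocks you have.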